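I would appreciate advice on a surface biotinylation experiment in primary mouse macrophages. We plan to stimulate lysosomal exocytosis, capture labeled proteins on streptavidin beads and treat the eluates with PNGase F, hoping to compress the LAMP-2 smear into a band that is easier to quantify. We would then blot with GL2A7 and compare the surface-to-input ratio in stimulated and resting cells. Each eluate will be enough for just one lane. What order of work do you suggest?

Hold the eluates back until you know that you can detect digested LAMP-2. In westerns of mouse fibroblast lysates, PNGase F leaves GL2A7 with a blank lane instead of a compact band. Labs report differing outcomes, and macrophage pull-downs may behave differently, so this needs a check in your system. Otherwise, you could mistake failed detection for an absence of surface protein.

1. Prepare spare biotinylated macrophage lysate in the buffer you will use for digesting the eluates, and divide it equally between two tubes.
2. Take both through the same denaturation and incubation, leaving PNGase F out of one.
3. Blot each for LAMP-2 with GL2A7 and for LAMP-1 with C54H11, which still gives a signal after digestion.
4. Inspect the controls. An empty enzyme-free lane, or no lowered LAMP-1 band, calls for troubleshooting the buffer, enzyme or transfer.
5. With sound controls, retain GL2A7 if a LAMP-2 core appears around 40-50 kDa.
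6. Where the treated GL2A7 lane is the sole blank, test an antibody validated on deglycosylated mouse LAMP-2. The first candidate is one against the sugar-free cytoplasmic tail. Tails differ among isoforms, so match it to the one you mean to measure. It may not restore the band if digestion causes loss of the protein itself.
7. Confirm the chosen antibody on a pooled practice pull-down, again with a mock and a control glycoprotein. Include such a pooled pair in the final run as well.
8. Treat inputs and eluates alike, and keep exposures within the linear range. Divide each signal by the fraction of the sample loaded, then divide the surface value by the input value.

Your question concerns the amount at the surface, so a sharp core band is only a convenience. Unless an antibody passes these checks, omit the enzyme and quantify the whole undigested smear with GL2A7.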